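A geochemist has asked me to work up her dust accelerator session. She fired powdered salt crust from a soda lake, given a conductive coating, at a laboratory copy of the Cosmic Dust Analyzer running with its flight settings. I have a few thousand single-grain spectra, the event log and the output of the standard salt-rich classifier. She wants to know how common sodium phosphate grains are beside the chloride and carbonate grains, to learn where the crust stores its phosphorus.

I should base the mineral proportions on impact-triggered shots, unless the classifier proves equally reliable in both recording modes. With flight settings, arriving Na⁺ can start the recording and so be left out of it. Her chlorides and carbonates should still be recognized by their clusters, while her phosphates could silently leave the salt-rich class. Choosing the strongest spectra would not restore the missing line.

I'll get each shot's mode from the log and compare it with the mineral labels. With an impact-triggered share f, finding all k phosphate grains in that mode has chance probability f^k. If the link is strong, she gets k divided by the number of impact-triggered salty spectra, with an exact binomial interval, plus the all-shots figure as a low estimate.

For ring ice, skipping this probably costs nearly a factor of three. That rests on little evidence, and dry powder may behave differently. I'll check by trimming full spectra just beyond sodium and reclassifying them, and by looking for phosphate among the ion-triggered rejects. I'll also warn her that my estimate runs high if phosphate grains favor the impact trigger.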